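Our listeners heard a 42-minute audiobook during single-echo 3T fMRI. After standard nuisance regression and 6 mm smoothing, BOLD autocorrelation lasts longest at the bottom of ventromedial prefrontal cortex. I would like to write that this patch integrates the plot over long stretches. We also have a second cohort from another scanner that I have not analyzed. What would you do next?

First test whether that patch simply has poor signal. Near the sinuses, noise in smoothed images can be slow and so lengthen autocorrelation. Calculate each voxel's temporal signal-to-noise ratio (tSNR), dividing its mean before denoising by its temporal standard deviation. Plot decay time against it, since the effect is not found everywhere. Within each cohort, regress decay time on tSNR, then correlate the two residual maps. If your patch stays slow in both, it reflects something reproducible beyond tSNR, though a shared anatomical artifact remains possible. Hold the integration claim for now.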